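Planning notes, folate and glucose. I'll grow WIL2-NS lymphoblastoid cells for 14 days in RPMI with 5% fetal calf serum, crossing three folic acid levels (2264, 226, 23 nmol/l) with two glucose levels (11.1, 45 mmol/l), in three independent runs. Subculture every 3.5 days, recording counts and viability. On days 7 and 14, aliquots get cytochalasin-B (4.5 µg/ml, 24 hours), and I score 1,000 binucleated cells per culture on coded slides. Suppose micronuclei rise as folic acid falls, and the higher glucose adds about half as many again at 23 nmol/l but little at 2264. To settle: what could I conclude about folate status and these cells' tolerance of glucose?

The first thing I would weigh is osmolarity. Going from 11.1 to 45 mmol/l glucose adds about 34 mOsm/l, taking RPMI from roughly 285 to 320. Hypertonicity can break chromosomes, but that generally takes something like 400 or more, and cells adapt to a sustained rise as small as yours. To explain your result, this mild shift would have to raise micronuclei by half in folate-poor cells while sparing replete ones. That is possible but unlikely, especially as glucose enters these cells readily. A mannitol-matched arm at 23 nmol/l would be useful if you later want to claim a metabolic mechanism.

Folate shortage also slows division, which could distort a damage count. Scoring only binucleated cells largely deals with this, since each has completed a nuclear division, and your counts and viability will reveal any marked difference in growth or survival between the glucose arms.

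You could therefore conclude that low folic acid increases chromosome damage in WIL2-NS cells and makes them less tolerant of high glucose, while replete cells withstand 45 mmol/l with little extra damage by this measure. A 50% increase on an already raised baseline, against little change in replete medium, indicates an interaction, which you should report for each sampling day. It fits with folate-poor cells having less capacity to handle further DNA damage, although the experiment does not identify the mechanism. Keep the claim to this p53-mutant line and these concentrations, since 45 mmol/l is far above usual diabetic blood glucose.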